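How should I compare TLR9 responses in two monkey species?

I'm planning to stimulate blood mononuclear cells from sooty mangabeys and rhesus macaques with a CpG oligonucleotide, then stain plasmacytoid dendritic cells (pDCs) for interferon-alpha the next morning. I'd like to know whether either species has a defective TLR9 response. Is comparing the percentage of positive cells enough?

Best answer: Only after you've checked two timings, since a low percentage could reflect your schedule. With inactivated SIVmac239, interferon-alpha mRNA jumps several hundredfold by two hours in both species and drops away sooner in mangabeys. Whether CpG behaves that way is an open question.

The practical advice also comes from SIV stimulation, and it is more lab lore than proof. Mangabey pDCs seem much less responsive when blood sits for a few hours, and late brefeldin A seems to lower staining in both species. The drug certainly can't trap what's already secreted.

So get both species into culture quickly and equally fast. Start with 10 µg/ml brefeldin A two hours after CpG, and stain at 18 hours with unstimulated controls. Run an mRNA time course to locate induction, without treating it as proof of protein. In several animals per species, compare immediate with four-hour-delayed processing, each blocked at two, four or eight hours. Pick the schedule that improves staining without increasing background, and claim a defect only if fresh cells stay weak across animals at their best block time.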